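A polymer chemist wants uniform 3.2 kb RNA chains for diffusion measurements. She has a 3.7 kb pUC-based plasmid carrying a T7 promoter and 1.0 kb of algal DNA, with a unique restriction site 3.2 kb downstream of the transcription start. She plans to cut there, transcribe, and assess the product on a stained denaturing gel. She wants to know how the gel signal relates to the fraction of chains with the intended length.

Keep the replication origin out of the transcribed stretch, here by adding insert DNA until its near edge lies beyond 3.2 kb and ending the template before it. The reason follows from counting chains.

Suppose N polymerases traverse a template of transcribed length L. A pUC origin can act as an unmarked terminator, releasing a fraction p at distance d. This gives Np short chains and N(1 − p) complete ones, however thoroughly the plasmid was cut.

Staining is roughly proportional to mass, so the band intensities are cNpd and cN(1 − p)L, where c is a constant. Dividing each by its length gives S = cNp and F = cN(1 − p). Therefore p = S/(S + F), and the fraction she wants is 1 − p.

With p around one half and d around L/2, half the chains are short but supply only a third of the signal. Extending the template's end changes L and leaves the stop in place. Ending before the origin removes this short product.

The value of p is not established for other conditions or the opposite orientation, and added DNA may contain stops, so she should check a DNase-treated pilot.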